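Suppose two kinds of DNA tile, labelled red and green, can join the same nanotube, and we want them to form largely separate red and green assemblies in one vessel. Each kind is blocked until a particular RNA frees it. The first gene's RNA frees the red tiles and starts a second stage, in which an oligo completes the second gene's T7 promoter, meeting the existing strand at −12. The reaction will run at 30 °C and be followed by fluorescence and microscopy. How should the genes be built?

A hasty design, with both genes built for speed, gives mixed assemblies. Separation needs the green tiles to arrive late, and that depends on which strand of the second promoter is left nicked. A non-template nick gives slower transcription than a template nick, and the strand displacement driven by the RNA takes about twice as long. Placed in the second gene, it gives largely segregated assemblies.

Make the first gene fast by keeping its non-template strand continuous and letting its activator supply the upstream template strand. In the second gene, keep the template strand continuous and let the activator complete the non-template strand. Do not skimp on polymerase, because at 1 U/µL the slow cascade should be expected to remain unfinished after ten hours.

Before imaging, test your second transcript with each nick, an intact promoter and activator-free controls, using one enzyme batch. Record onset delay and half-time. If the nicks match, lower the second gene's concentration or shorten the linking toehold. Otherwise, build the second gene with the non-template nick.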